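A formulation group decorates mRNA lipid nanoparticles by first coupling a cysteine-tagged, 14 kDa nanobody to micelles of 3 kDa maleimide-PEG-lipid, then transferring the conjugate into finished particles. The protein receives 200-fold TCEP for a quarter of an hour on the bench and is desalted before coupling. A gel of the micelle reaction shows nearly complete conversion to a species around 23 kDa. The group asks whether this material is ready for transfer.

Convert the band shift into anchors per protein before transferring anything. A protein of mass P that reacts with n lipids of mass L weighs M = P + nL. Therefore n = (M − P) / L, and (23 − 14) / 3 gives three. One anchor would give 17 kDa.

Three anchors imply three thiols. The tag provides one, and the internal disulfide provides two if TCEP opens it, which burial does not reliably prevent. A micelle crowded with maleimides can capture all three. Because the first attachment already removes a protein from the free band, conversion cannot reveal the others.

It follows that both reduction and maleimide density need limiting. Cut the TCEP treatment to 5 minutes, or do 15 minutes on ice, and desalt at once. Try replacing half the reactive lipid with methoxy-PEG-lipid, although micelles will need their own tuning. Run cysteine-quenched samples beside the original preparation and free nanobody, and choose high conversion with mostly 17 kDa product.

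PEG makes gel masses approximate, but a heavy band that recedes with gentler reduction points to over-reduction. An exact count needs mass spectrometry.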